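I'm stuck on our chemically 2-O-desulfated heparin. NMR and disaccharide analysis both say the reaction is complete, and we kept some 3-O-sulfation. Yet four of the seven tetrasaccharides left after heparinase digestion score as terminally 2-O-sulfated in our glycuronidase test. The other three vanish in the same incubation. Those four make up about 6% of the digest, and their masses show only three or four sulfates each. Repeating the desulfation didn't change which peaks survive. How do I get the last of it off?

There is probably no 2-O-sulfate left to remove, so don't desulfate again. Your test only shows that the glycuronidase cannot remove the terminal residue, and that need not mean 2-O-sulfation. The NMR, disaccharide analysis and unchanged peaks all favor a complete reaction.

Tetrasaccharides that survive heparinase are usually 3-O-sulfated, and these often resist glycuronidase, at least the Flavobacterium enzyme, even with a free terminal 2-OH. It prefers a 6-O-sulfated neighboring glucosamine, which your lightly sulfated four may lack. The other three vanishing shows that the enzyme is active, but does not assign the survivors.

The next possibility, if you used the usual alkaline method, is a base-altered uronic acid. Desulfation proceeds through a 2,3-epoxide, which can open to give L-galacturonic acid as well as iduronic acid. Lyase cleavage at the galacturonic residue leaves an unsaturated end with the normal mass but inverted configuration at C2 and C3, which the glycuronidase would be expected to handle poorly. More base cannot reverse that, and may cost you the remaining 3-O-sulfate. Check your existing masses for surviving epoxide too, which is 18 Da lighter than the ordinary composition. True residual 2-O-sulfate comes last, although three or four sulfates do not exclude it.

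The quickest test is to treat the four survivors with Δ4,5 2-O-sulfatase alone and compare with an untreated aliquot by LC-MS. Spike in a known 2-O-sulfated control, ideally a tetrasaccharide. A real terminal 2-O-sulfate will give an 80 Da loss and a retention shift, though the product may still resist glycuronidase. Insist on the retention shift, since sulfate is also lost in the ion source. Cross-check diode-array spectra of untagged material against standards of both types under identical conditions, since terminal 2-O-sulfation lowers the maximum near 232 nm by about 2 nm. If only the control responds and the spectra agree, score your peaks as glycuronidase-resistant with a free terminal 2-OH. If the tests disagree, leave the assignment tentative.

To identify them, collect the most abundant one for COSY, TOCSY and HSQC. A 2-O-sulfated unsaturated uronate has H2 near 4.6 ppm, well downfield of the unsulfated form. Also recheck your polymer HSQC for weak galacturonate and epoxide signals. If these side products are present and matter for your application, start from fresh heparin, lyophilize from alkali only once, avoid heating, and neutralize promptly on redissolving.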